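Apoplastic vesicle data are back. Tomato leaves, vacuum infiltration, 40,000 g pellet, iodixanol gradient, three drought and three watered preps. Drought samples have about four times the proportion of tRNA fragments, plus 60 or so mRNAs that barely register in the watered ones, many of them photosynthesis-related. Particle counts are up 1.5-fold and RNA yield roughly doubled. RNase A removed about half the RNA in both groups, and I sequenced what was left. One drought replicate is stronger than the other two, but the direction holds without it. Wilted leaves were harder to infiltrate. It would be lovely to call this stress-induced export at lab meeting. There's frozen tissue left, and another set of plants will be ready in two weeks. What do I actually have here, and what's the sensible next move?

You have a drought-associated shift in RNase-resistant apoplastic RNA, but export is unproven. Photosynthesis mRNAs and difficult infiltration make cell damage my first suspect. Drought may also raise cellular tRNA fragments, and proteins can protect RNA outside vesicles.

1. Now, sequence small RNAs and mRNAs from the frozen tissue. Selective export predicts enrichment over tissue levels.
2. Blot leftover washes or fractions for RbcL and PsbA. Higher drought signals suggest leakage or chloroplast debris.
3. With the new plants, infiltrate gently, include a bruised watered control, and normalise to dry weight. Use milder drought if leakage persists.
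4. Compare untreated, RNase, protease then RNase, and detergent plus RNase aliquots. Enclosed candidates should disappear only with detergent.

At lab meeting, call it "drought-associated changes in apoplastic RNA" and show all three replicates.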